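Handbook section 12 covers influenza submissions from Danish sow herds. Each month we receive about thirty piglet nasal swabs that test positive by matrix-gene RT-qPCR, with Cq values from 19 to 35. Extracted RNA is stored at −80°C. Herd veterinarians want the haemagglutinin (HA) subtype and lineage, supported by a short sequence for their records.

1. Build separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3. Universal primers validated mainly in birds can miss most pig swabs, even strong ones, probably through mismatch.
2. Give each lineage its own pair, covering 180–230 bases across the cleavage site. This matters most, because one heavily degenerate pair compromises on fit. Match 3′ ends closely and relocate poorly fitting primers.
3. Combine all primers at 0.2 µM each in one-step RT-PCR, since the lineage is unknown beforehand.
4. Run 48°C for 30 minutes and 94°C for 2 minutes, then 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. Finish at 68°C for 2 minutes. Enzymes differ, so adapt this to the kit.
5. Gel-purify to remove side products, sequence, and compare with lineage references.
6. Budget for roughly nine successes in ten below Cq 30 and few above, where template is scarce. These estimates have thin support, so revise them after a pilot containing every lineage.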